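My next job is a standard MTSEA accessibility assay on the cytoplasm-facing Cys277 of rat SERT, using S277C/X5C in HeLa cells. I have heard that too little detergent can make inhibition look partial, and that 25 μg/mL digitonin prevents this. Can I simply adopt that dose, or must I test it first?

I can adopt it, because it is established for this very construct and cell line. At 10–15 μg/mL, incomplete modification leaves about half the binding even with 5 mM MTSEA, whereas 25 μg/mL allows complete inhibition. A titration would be needed for another position, transporter or cell line, or if inhibition stayed partial.

That dose nearly abolishes uptake, so I will measure membrane ASP+ binding against MTSEA-free cells given equal digitonin. I will include the parent lacking Cys277 and go straight to 25 μg/mL.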